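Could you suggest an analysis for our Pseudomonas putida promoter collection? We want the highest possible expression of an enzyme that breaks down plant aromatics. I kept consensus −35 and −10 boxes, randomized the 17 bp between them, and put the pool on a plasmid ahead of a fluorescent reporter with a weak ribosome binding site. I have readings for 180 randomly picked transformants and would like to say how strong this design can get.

Each reading comes from a variant that first let a cell grow into a colony. Near-optimal promoters can mostly fail at that stage, leaving a believable distribution with its top missing. Your weak ribosome binding site may not help, because transcription or the RNA itself could do the harm. The evidence comes from one E. coli system, so check your host before picking more colonies.

Rebuild the library beside two controls, one with 15 bp spacers and one with the random region but no boxes. Use equal DNA amounts, one batch of competent cells and replicate assemblies. Divide library colony counts by control counts to estimate survival. A shortfall beyond replicate scatter suggests selection.

Then sequence several dozen clones from each. Look for motifs, especially the extended −10, that are commoner than in the boxless control. They may have saved cells by reducing transcription, so test them before building them into your enzyme construct.

If counts and composition match, analyze your readings normally. Otherwise, call your best promoter the strongest recoverable in this plasmid, a lower bound on the maximum.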